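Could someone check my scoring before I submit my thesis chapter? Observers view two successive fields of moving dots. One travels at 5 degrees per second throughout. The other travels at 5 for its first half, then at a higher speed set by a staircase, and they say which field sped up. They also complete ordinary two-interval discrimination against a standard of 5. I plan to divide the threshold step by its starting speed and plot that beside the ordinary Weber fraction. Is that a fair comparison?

Yes, go ahead and report the whole step divided by its starting speed. That scoring causes trouble when the step begins below the constant comparison speed and ends equally far above it. In that design, the two intervals' final speeds differ by only half the step, and quoting all of it makes an equally sensitive observer seem roughly 1.4 to 2 times worse.

Your changing field begins at 5, which is also the speed of your constant field. The step, v_end − 5, is therefore exactly the difference between the fields at their ends, and your denominator is already the standard. Your fraction is (v_end − 5)/5, which belongs on the same axis as (v_test − 5)/5. Halving it would make your observers look better than they are.

Just make sure both thresholds refer to the same percentage correct, and compare them within observers with a confidence interval. In the discussion, bear in mind that people could answer by noticing which field finished faster, so similar thresholds wouldn't show that they saw the moment of change.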